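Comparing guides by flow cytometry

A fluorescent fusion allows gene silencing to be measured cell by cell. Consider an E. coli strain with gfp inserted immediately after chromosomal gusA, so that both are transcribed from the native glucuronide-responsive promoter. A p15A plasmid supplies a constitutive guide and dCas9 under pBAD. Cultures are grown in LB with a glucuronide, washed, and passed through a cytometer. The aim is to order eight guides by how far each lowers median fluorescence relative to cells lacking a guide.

Grow these cultures without arabinose. The customary 0.2% can itself suppress gusA expression, probably by catabolite repression, pushing even control cells toward autofluorescence, where guides become indistinguishable. Uninduced pBAD can leak enough dCas9 for roughly 100-fold knockdown.

Because leakage varies with construct, strain, and medium, first confirm that glucuronide makes no-guide cells bright and that a likely strong guide returns them toward baseline. If so, measure the whole set this way. Only if all guides are weak should you raise arabinose from very low doses, rejecting any that dim the control.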